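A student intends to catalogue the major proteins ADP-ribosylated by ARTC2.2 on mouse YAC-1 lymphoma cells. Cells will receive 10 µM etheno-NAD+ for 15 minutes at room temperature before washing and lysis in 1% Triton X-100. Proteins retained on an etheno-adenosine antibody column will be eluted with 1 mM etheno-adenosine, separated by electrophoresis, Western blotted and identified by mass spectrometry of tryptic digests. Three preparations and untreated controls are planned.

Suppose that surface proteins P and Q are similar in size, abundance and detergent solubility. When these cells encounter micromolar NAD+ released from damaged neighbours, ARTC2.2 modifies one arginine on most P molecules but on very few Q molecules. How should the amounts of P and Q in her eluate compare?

A misleading catalogue with clean untreated controls could arise if native NAD+ from damaged cells had already occupied P's arginine. That modification would block labelling and be invisible to the antibody. However, erasing P's advantage would require nearly all its sites to be filled beforehand. A healthy suspension culture needs no tissue disruption, and a few percent of dead cells would release roughly tens of nanomolar NAD+, which is also subject to degradation. Extensive blocking is unlikely with gentle harvesting.

Another possibility is that Triton frees GPI-anchored ARTC2.2 from its membrane surroundings, letting it modify Q indiscriminately. That would require etheno-NAD+ in the lysate, and the preceding wash removes it. Native NAD+ released at lysis cannot create the etheno epitope.

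Labelling therefore takes place on intact cells, with an analogue that ARTC2.2 accepts, at a concentration comparable to the natural exposure. One etheno-ADP-ribose is enough for capture, and the similar size, abundance and solubility of the proteins should make their recovery comparable.

The eluate should contain much more P than Q, roughly in proportion to their modified fractions. P should give a strong band and a clear identification, while Q should be faint or undetected, although sensitive mass spectrometry may find a trace.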